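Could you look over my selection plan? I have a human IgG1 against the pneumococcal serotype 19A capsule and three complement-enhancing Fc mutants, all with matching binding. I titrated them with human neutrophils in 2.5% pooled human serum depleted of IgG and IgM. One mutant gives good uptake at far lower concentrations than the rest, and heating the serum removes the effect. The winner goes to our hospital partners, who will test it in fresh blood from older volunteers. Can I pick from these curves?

An Fc mutant's lead in phagocytosis can depend on which species supplies the complement. That matters when human serum is used to choose antibodies for mice, because a seemingly inactive parent may work in mouse serum and narrow the gap. Your winner is going into human blood, so your screen already uses the relevant complement. Go ahead and rank the mutants by dividing the parent's concentration by each mutant's concentration at equal uptake. Confirm the leader in 5% normal human serum, which contains natural antibodies, and send it to your partners.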